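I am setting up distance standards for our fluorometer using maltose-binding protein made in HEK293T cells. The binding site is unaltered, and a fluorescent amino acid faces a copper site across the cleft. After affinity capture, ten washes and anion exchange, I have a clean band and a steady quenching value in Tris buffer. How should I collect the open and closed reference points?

Most people would call the washed sample open and add maltose to close it. Expect yours to be closed already, probably around a host ligand that survives washing and ion exchange. Maltose's micromolar affinity says nothing about how that ligand leaves. Remake the construct with W340A, which weakens the pocket, and compare buffer with 10 mM maltose. The mutant's Kd is about 280 µM, so that gives 97% occupancy. Evidence for the carryover is limited, so titrate both versions, and call a sample open only after a saturable response of roughly the predicted size.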